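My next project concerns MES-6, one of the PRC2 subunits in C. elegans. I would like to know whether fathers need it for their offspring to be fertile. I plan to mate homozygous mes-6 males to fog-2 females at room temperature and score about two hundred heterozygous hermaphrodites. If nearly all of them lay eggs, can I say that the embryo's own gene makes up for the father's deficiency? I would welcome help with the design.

That result would not establish compensation. For the partner subunit MES-3, homozygous mutant fathers leave about three quarters of heterozygous hermaphrodite offspring sterile when the mothers are mes-3/+; fem-2(ts). Both mutations reportedly have to be present in the mother, so your females might conceal a paternal effect. Whether mes-6 behaves similarly is unsettled, but the mes-3 conditions are the place to start.

Build mes-6/+; fem-2(ts) mothers, feminize them by growth at 24 °C, and cross them to homozygous and heterozygous mes-6 males. Grow the offspring at 15 °C and compare the two sets of fathers for each offspring genotype.

Check the assay with a parallel mes-3 cross. From mes-3(bn35)/hT2-GFP; fem-2(b245ts) kept at 15 °C, shift L4 hermaphrodites to 24 °C and collect their green, feminized daughters. Mate these to first-generation nongreen males or green controls, with fathers and broods raised at 15 °C.

If this control gives the expected sterility and your mes-6 broods stay fertile, report that no paternal mes-6 effect was detected under these conditions, and leave rescue out of the claim.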